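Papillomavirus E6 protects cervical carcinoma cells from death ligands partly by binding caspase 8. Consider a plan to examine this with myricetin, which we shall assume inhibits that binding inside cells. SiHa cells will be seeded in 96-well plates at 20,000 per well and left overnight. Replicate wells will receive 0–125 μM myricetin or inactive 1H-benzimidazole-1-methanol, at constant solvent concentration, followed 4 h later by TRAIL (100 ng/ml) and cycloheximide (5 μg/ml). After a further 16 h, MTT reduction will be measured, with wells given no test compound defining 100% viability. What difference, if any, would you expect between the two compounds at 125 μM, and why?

SiHa cells express HPV16 E6 and are relatively resistant to TRAIL. If myricetin frees caspase 8 from E6, the four-hour pretreatment should allow some recovery of available caspase before cycloheximide stops protein synthesis, and TRAIL should then kill more cells. Cycloheximide itself sensitizes cells, but it is also present in your 100% reference wells, so it would obscure the comparison only if those cells were nearly all killed, which is unlikely here.

The main concern is that myricetin, a strongly reducing flavonol, can convert MTT to formazan without cells. A 100 μl well initially holds 12.5 nmol, roughly enough to contribute several tenths of an absorbance unit if it reacted efficiently, which could mask substantial killing. However, you add MTT after 20 hours in warm, neutral, aerated medium, where myricetin oxidizes within hours. Much of its reducing capacity should be gone by then, although its products may retain some. I would expect the remainder to understate the killing somewhat, rather than erase or reverse it. Replacing the medium before adding MTT and including identically incubated cell-free blanks would address this.

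The other concern is that 125 μM myricetin may cause some toxicity of its own, through peroxide formation or kinase inhibition. That would leave the direction of the difference unchanged, but could account for part of its size. Matched wells containing myricetin and cycloheximide without TRAIL would show how much is true sensitization.

At 125 μM, I would expect clearly lower MTT viability with myricetin, while 1H-benzimidazole-1-methanol stays near 100% of the TRAIL plus cycloheximide reference. Myricetin should relieve E6's suppression of caspase 8 and restore TRAIL-induced apoptosis, whereas the inactive compound leaves that protection intact.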